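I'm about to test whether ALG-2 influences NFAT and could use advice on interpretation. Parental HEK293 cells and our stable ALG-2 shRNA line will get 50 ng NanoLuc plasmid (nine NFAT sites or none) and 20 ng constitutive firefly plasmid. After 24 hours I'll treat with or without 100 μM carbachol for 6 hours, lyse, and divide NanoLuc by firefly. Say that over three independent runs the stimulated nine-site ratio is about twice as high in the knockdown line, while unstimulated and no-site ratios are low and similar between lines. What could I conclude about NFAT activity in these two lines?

You could conclude that carbachol-stimulated, NFAT-dependent transcription is about twice as high in the knockdown line, with no evident basal difference. That is consistent with ALG-2 restraining the response.

Firefly normalisation accounts for transfection efficiency and cell number. Could the knockdown instead be changing luciferase mRNA processing or protein stability? A twofold effect on either enzyme should also shift the no-site and unstimulated ratios, because those wells make the same luciferases, yet they match between lines. The carbachol-treated no-site wells also cover an effect that appears only on stimulation. Your difference requires both the NFAT sites and the stimulus, as expected for stronger NFAT activation.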